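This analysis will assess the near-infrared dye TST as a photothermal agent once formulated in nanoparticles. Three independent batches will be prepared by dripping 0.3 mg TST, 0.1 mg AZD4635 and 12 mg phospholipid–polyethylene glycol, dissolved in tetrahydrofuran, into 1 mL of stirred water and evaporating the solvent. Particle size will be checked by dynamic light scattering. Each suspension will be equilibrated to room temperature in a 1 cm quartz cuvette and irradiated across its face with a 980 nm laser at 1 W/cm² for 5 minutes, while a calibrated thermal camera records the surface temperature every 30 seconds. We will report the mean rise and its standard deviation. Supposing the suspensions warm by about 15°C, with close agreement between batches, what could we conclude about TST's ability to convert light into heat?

The camera records heat from everything that absorbs the beam, so we must first ask how much the suspension would warm without TST. Quartz absorbs very little at 980 nm, but water has an absorption band there, with a coefficient of roughly 0.45 per cm. A 1 cm path therefore takes up about a third of the light.

With about 1 cm² illuminated, water would absorb roughly 0.35 W, or 100 J over 5 minutes. That is enough to warm 1 mL by about 25°C before losses. Allowing for heat taken up by the cuvette and lost to the air, a rise of very roughly 10–20°C is plausible for water alone. This is as large as the effect we would be crediting to the dye. Close agreement between batches does not help, because each contains the same amount of water.

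We will therefore irradiate water and TST-free nanoparticles at the same volume and geometry, and count only warming above those blanks. We will also measure absorbance at 980 nm and check that the excess heating increases with TST concentration. Any conversion efficiency will be calculated from heating and cooling curves with the solvent contribution subtracted.

Without those comparisons, a 15°C rise would show only that the suspensions warm reproducibly under this laser. It would not establish that TST converts light into useful heat, since water could account for most or all of it.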